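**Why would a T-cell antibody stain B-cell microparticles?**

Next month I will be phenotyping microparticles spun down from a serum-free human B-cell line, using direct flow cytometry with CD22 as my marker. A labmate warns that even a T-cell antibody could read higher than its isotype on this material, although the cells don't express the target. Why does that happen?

**Best answer**

Your labmate is right: leukocyte microparticle pellets often stain above isotype with antibodies to other lineages. The best bet is that antibodies cling to the particles without recognising anything specific, though the signal might instead come from cell debris or aggregates of antibody.

This means that beating the isotype won't establish CD22 either. Make particles the same way from at least two CD22-negative cell types, since just one may happen to stain weakly. Give equal amounts the same dose of your CD22 antibody, and believe only a signal that repeatedly tops them all.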